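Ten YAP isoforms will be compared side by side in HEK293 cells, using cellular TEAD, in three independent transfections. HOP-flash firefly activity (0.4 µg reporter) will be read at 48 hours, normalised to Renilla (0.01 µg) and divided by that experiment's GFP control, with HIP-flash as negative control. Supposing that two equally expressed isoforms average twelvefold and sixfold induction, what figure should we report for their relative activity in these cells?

Both induction values share the same GFP denominator, so it cancels when the isoforms are compared within an experiment. Transfection reagent, plasticware, medium, lysis buffer and luciferase substrates are also shared. Serum and cell density influence Hippo signalling, but side by side they define the conditions under which both isoforms act. What matters is whether any component responds differently to the two isoforms.

The Renilla plasmid is one candidate, because its promoter could respond to YAP, particularly if it contains the SV40 enhancer with its TEAD sites. An equal response to both isoforms would cancel. To create the whole difference, Renilla output would have to be twice as high with the apparently weaker isoform, despite equal expression. Nothing here suggests that, and such a shift would be evident in the raw Renilla counts and the normalised HIP-flash values. HIP-flash, with its mutated TEAD sites, also reveals activation through the reporter backbone.

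The reporter itself is another candidate, since many copies of its binding sites draw on a finite supply of cellular TEAD. This could compress differences between strong activators. However, sixfold and twelvefold induction show that the system still discriminates between them, and the question concerns activity in these cells, whose TEAD supply is part of the comparison. It would only restrict a claim about intrinsic potency in other settings.

The figure to report is therefore about twofold: the first isoform gives twice the TEAD reporter activity of the second in HEK293 cells at 48 hours, with the twelvefold and sixfold inductions stated alongside. The ratio is best calculated within each transfection and summarised as a geometric mean with its interval. Subtracting the GFP baseline gives 11/5, or 2.2-fold, for the added activity alone, which supports the same conclusion.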